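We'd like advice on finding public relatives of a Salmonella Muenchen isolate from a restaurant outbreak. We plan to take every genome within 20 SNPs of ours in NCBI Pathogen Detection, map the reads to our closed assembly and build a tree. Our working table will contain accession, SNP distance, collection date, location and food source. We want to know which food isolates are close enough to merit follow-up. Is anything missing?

Your selection is sound as it stands. Stored serovar calls need rechecking when they determine which genomes enter a study or serve as a typing tool's answer key, because about one in twenty stored as Muenchen is named differently by a local SeqSero2 run on the assembly. You are choosing and interpreting genomes by SNP distance. A changed name would alter neither your list nor your tree, so there is no need to retype them.

Download the reads and note the retrieval date, since the database grows. Apply your normal checks for depth and contamination, map to the closed assembly, and mask repeats, prophages and recombinant regions. Call high-quality SNPs, calculate pairwise distances and build a maximum-likelihood tree with branch support. Your distances may differ a little from NCBI's because the filters differ.

Add dates, locations and foods to the tips. Genetic closeness gives you a lead that still needs exposure and traceback evidence. Go ahead with the 20-SNP search, and follow up the nearest food isolates first.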